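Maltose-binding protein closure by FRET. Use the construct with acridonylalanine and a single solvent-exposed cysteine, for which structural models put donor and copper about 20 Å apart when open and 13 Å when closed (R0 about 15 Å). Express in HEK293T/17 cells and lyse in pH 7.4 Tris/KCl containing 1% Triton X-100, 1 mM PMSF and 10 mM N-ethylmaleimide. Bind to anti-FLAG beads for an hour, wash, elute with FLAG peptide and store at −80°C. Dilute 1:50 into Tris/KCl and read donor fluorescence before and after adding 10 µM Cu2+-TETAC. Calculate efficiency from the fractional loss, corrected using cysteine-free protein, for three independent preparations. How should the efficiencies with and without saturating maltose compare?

The geometry alone predicts a large change. With R0 at 15 Å, E = 1/[1 + (r/R0)^6] gives about 0.15 at 20 Å and 0.70 at 13 Å. Those values assume that every donor has a copper acceptor nearby, which requires a free thiol, because Cu2+-TETAC attaches by disulfide exchange.

The lysis buffer, however, contains 10 mM N-ethylmaleimide. At pH 7.4 this alkylates an exposed cysteine within seconds to minutes, and the protein remains in the lysate throughout an hour of bead binding. Washing and dilution remove free reagent but leave the stable thioether in place. Even a halved response would require half the cysteines to survive, whereas virtually none should. Oxidation during handling or storage could also leave some protein unlabelled, but it is minor by comparison, since hardly any thiol will remain to oxidise.

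The cysteine-free correction cannot compensate. It accounts for dilution, absorption and nonspecific quenching, on the assumption that the two proteins differ in carrying a bound acceptor. After alkylation neither can carry one, so both should show the same slight fluorescence loss. Nor does the labelling deficit cancel usefully between the maltose conditions: both efficiencies are multiplied by a labelled fraction near zero, which erases their difference. All three preparations will share this defect.

The corrected efficiencies should therefore both be near zero and indistinguishable, even if the protein closes normally. Fresh protein should be prepared without N-ethylmaleimide, since reducing agents will not rescue the existing stocks. A reductant such as TCEP can protect the cysteine during lysis, provided it is removed before adding Cu2+-TETAC. With complete labelling, efficiency should then rise from roughly 0.15 without maltose to roughly 0.70 with it, and reversal of the quenching by reductant would confirm attachment through the disulfide.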